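What else leaves a sample when we clean it up? Proteins made in cell extract are often precipitated and unfolded in urea to help them enter mitochondria. For those with strong targeting sequences, import can fall instead, probably because helper proteins from the extract are stripped away.

In ancient DNA libraries, enzymes added to destroy uracil-containing by-products also attack the sample's own uracils, the damage that demonstrates its age. That signature can vanish from one end of the molecules while yield looks normal. Each treatment apparently takes something valuable along with its target.

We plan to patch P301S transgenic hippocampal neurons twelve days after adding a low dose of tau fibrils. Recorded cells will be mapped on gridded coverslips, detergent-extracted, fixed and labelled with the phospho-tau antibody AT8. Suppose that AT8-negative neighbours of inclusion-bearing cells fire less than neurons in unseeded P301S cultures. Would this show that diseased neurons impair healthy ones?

Here a cell is called healthy only after part of its contents has been washed out. Such treatments remove whatever is susceptible, informative or otherwise. The detergent, like the enzymes, is aimed at background, but diffuse and punctate phospho-tau may go with it, as the helpers probably do. Neurons with pathology of their own would then pass for healthy victims of their neighbours.

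The conclusion is therefore premature. Keep the unseeded comparison, but allow that extraction can hide widespread seed-induced staining. Reports vary between laboratories, so first fix seeded and unseeded cultures in 4% paraformaldehyde, permeabilising only afterwards. Should AT8 be high regardless of seeding, as it can be with viral overexpression, score only inclusions, using MC1 antibody, pFTAA dye or extraction, and leave the deficit's cause open. Should AT8 distinguish the cultures, stain recorded cells unextracted and sort them blind into inclusion-bearing, early-pathology and apparently unaffected classes. Then ask whether the last class still fires less.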